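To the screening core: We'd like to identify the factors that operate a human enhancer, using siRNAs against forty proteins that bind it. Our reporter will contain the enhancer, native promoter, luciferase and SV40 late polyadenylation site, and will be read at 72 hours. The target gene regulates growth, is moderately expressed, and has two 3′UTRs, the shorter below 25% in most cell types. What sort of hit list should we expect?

Thanks for the details. One stage of expression will run far more efficiently in your reporter than it probably does in your gene. When an assay makes a difficult stage easy, the factors that normally assist it become dispensable, and knocking them down has little effect.

Your isoform figure suggests a weak proximal polyadenylation site, while SV40 handles nearly all transcripts without an enhancer's help. Expect a list weighted towards factors that affect transcription. Any through which the enhancer promotes cleavage would probably be scored as bystanders, and if that is its main activity, you may get no enhancer-specific hits.

Enhancers can raise mature mRNA output in this way with no rise in transcription. We don't know how common it is, so please send four pilot plasmids before ordering siRNAs. All need the native promoter. A and B should end in SV40, without and with the enhancer. C and D should match them, with SV40 replaced by about 100 bp around the proximal site.

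We'll transfect equimolar amounts and report B/A for transcription, (D/B)/(C/A) for processing and D/C for net output. If the last two rise and read-through falls, we'll screen D alongside B. Please validate hits on the endogenous gene by measuring the long-isoform fraction as well as total mRNA.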